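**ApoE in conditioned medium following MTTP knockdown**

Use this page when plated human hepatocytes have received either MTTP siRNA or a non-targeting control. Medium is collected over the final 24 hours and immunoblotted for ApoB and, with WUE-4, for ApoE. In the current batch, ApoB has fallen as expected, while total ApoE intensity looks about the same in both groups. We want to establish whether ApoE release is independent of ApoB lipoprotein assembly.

A quick report of "ApoE unchanged" could overlook a real increase. Inhibiting the transfer protein encoded by MTTP can increase ApoE sialylation, which reduces recognition by WUE-4 despite SDS-PAGE. Whether knockdown acts likewise is uncertain, and these steps test it.

1. Take two equal, SDS-free aliquots from every knockdown and control medium. Controls may contain sialylated ApoE too.
2. Treat one with broad-specificity neuraminidase, starting at 37°C for 60 minutes, to strip sialic acid. Incubate the other in buffer to account for handling.
3. Load each pair on one gel, adding an enzyme blank to catch cross-reactivity. Recheck exposure, as stronger bands may saturate.
4. Confirm that slow bands collapse and that longer digestion adds nothing. Otherwise, some ApoE remains undercounted.
5. Sum the bands and calculate G = digested / mock. Multiply the mock knockdown-to-control ratio by G(knockdown) / G(control) to remove the unequal detection.
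6. Base conclusions on that corrected ratio, which reflects net accumulation in the medium. Describe any undigested result only as immunoreactivity.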